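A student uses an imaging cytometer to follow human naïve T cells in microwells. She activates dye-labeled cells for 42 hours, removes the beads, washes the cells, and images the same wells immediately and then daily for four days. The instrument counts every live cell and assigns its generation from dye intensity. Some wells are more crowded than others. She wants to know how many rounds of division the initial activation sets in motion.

Question 1: What should her imaging medium contain, and why?

Answer: It needs IL-2 at 31.6 U/mL as well as two blockers, MQ1-17H12 anti-IL-2 at 5 µg/mL and basiliximab at 1 µg/mL. In plain medium, exposure to secreted IL-2 varies with crowding. With blockers alone, cells die before the plateau can be measured reliably, whichever instrument counts them.

Question 2: That is more IL-2 than the antibodies neutralize. Will it inflate her answer?

Answer: It should not. Under CD25 blockade, this dose sustains the cells while division stops on its usual schedule. Weak signaling through the receptor's beta and gamma chains is a possible, unproven explanation.

Question 3: How should she calculate and verify the result?

Answer: She divides each generation's live count by 2^i, where i is the generation, uses these cohort numbers as weights to average i, and takes the peak over time. Since the doses come from a single laboratory, she also images blockers-only wells. Supplemented wells should retain larger late cohorts, with matching division wherever both are countable and similar Myc decline in parallel stained samples. If they divide further, she uses less IL-2.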